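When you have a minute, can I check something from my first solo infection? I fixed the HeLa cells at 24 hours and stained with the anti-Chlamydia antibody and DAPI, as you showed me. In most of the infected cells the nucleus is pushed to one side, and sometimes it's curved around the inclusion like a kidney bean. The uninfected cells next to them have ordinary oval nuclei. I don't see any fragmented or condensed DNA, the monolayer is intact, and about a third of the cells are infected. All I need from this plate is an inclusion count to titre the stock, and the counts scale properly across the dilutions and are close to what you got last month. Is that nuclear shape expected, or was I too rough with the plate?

Yes, that shape is expected, and you weren't too rough. By 24 hours the inclusion is often large enough to push the nucleus aside, and because it grows right beside it, the nucleus bends around it into that kidney bean shape. Rough handling would show up as scratches or bare patches in the monolayer, and it wouldn't single out infected cells.

Your counts scale with dilution and agree with last month's, so go ahead and calculate the titre. Use a dilution with well-separated inclusions, since crowded wells undercount when several bacteria enter one cell. Multiply the mean inclusions per field by the number of fields per well (well area divided by field area) and the dilution factor, then divide by the inoculum volume in millilitres to get IFU per ml.

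Note the objective and fixation time with the result so that your next titre is comparable. It sounds like a good first infection.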